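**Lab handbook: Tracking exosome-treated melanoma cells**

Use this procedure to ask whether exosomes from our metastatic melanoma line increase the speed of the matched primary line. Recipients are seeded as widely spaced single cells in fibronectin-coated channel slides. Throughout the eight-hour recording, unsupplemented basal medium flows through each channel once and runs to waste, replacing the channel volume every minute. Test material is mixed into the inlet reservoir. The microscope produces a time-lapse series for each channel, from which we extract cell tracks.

Use a direct comparison of exosomes against a control. Such comparisons can miss real activity in static cultures, where recipients sit among their own vesicles and added growth factors and may already be responding fully. Those cultures call for lowering secretion with GW4869 and testing for rescue. In these channels, however, fresh basal medium continually carries secreted material away and supplies no growth factors. That background cannot build up, so the inhibitor groups are unnecessary.

1. Prepare donor exosomes and a mock isolate from medium that has never held cells. The mock shows whether anything carried through purification affects movement.

2. Fill one reservoir with exosomes at a starting dose of 10 µg/mL protein, a second with an equal volume of mock isolate, and a third with plain liposomes. The liposomes control for exposure to lipid particles.

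3. Assign channels at random and run them at the same flow rate. Shear can alter both speed and direction, so unequal flow could imitate a treatment effect.

4. Photograph every channel at ten-minute intervals, keeping temperature and pH steady. Frequent frames let you follow each cell without confusing it with another.

5. Track cells with the treatment labels hidden, excluding those that divide, die or detach. Record exclusions by group, because uneven losses can bias the comparison.

6. Calculate speed as path length divided by time, and average it within each channel. Cells sharing a channel are not independent replicates.

7. Repeat on at least three days with separate preparations, since batches vary. Report exosome speed minus control speed for each control, with confidence intervals across days.

Read an increase over both controls as evidence that the preparation promotes movement under these conditions. If the interval is narrow and centred near zero, report no appreciable effect at this dose over eight hours.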